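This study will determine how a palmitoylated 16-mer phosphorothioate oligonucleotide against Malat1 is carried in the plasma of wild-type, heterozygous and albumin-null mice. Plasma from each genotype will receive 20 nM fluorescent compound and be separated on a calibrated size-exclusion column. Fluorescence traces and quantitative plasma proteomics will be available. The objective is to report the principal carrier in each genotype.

Each trace arises from competition among proteins and lipoproteins for both the lipid and the backbone, with similarly sized complexes merging into one peak. We will therefore not equate 60–80 kDa signal with albumin or presume that albumin loss sends it to lipoproteins.

The primary analysis will rank albumin, histidine-rich glycoprotein (HRG), transferrin, HDL and LDL by w = C/Kd. Molar site concentrations, C, will be measured per genotype to capture compensation. Dissociation constants will come from fluorescence polarization with 2 nM conjugated or unconjugated probe. Predicted shares, w/(1 + Σw), will be summed per elution window, with albumin excluded for null mice.

We expect the main peak to persist, because HRG is albumin-sized and its tight binding can offset its low abundance. Predictions will be compared with whole-plasma traces, supported by free probe controls, unconjugated controls and plasma titrations.

Since prior evidence is limited, a carrier will be named only if its depletion reduces the peak and add-back restores it. Conclusions will cover trace concentrations and complexes stable enough to survive chromatography.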